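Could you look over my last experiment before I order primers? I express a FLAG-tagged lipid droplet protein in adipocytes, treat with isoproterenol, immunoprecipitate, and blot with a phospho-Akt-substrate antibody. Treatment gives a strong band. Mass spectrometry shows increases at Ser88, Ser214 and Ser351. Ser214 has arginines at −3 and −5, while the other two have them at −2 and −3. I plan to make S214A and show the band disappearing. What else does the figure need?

Ser88 and Ser351 both respond to treatment and both have the −3 arginine. Akt-substrate antibodies can bind these PKA-type sites even without an arginine at −5, so expect S214A to keep the band, possibly weakened. Motif fit cannot tell you how much will remain. Order primers for all three sites.

1. Check your peptide coverage. Any unobserved serine or threonine with basic residues just upstream stays on the list of candidates.

2. Make the three single mutants, the doubles and the triple. The triple matters most, because it is the likeliest to give the blank lane you want.

3. Run each beside wild type, with and without isoproterenol. Divide the phospho-signal by the FLAG signal recovered in that sample. Then calculate retained fraction = (treated mutant − untreated mutant) / (treated wild type − untreated wild type).

4. Find the combination that brings induction to background. If the triple still responds, return to the coverage gaps. Loss of induction implicates the set, so restore each serine separately if you want to claim that the antibody sees each one. Check that the combined mutant still reaches droplets and retains its basal function, since a damaged protein could also lose phosphorylation.

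5. Confirm each site on the endogenous protein using a site-specific antibody validated against the matching mutant. A surviving motif band in S214A would not mean that Ser214 goes unphosphorylated in wild type.

6. Test the kinase separately. Isoproterenol raises cAMP, making PKA a candidate even at Ser214. Compare isoproterenol with insulin, add PKA and Akt inhibitors separately, and blot known substrates of each kinase to show that the treatments worked.

The mutant evidence behind this expectation is limited and qualitative, so let your own panel establish how the sites behave in this protein.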